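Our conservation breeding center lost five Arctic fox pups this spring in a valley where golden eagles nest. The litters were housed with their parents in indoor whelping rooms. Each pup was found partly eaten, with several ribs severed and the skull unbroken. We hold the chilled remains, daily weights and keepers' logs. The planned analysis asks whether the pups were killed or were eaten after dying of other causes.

We will use a standard necropsy to separate injuries suffered in life from later feeding damage. Where eagles can reach foxes, remains like these need extra caution. An eagle can kill without piercing the skull, sever ribs and eat the wounds it made, leaving feathers in the victim's mouth as the only sign of attack. These pups lived indoors, so an eagle could neither kill nor feed on them, and feather identification has no role here.

For each pup, we will photograph the remains, skin them and look for paired canine punctures and crushing. Serious bite injuries with surrounding hemorrhage will support killing by another fox. Tooth marks without hemorrhage will be recorded as consistent with feeding after death. We will assess fat reserves and the remaining organs, and consult the weights and logs for evidence of starvation or illness.

Deaths will be reported as bite trauma, another diagnosed cause or undetermined. The last category will include pups with too little tissue left to judge.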